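A bright signal from two mixed sets of membrane vesicles is easily read as extensive fusion. Yet swap which set carries which fluorescent probes and it can fade, possibly because dyes move without fusion. Ordinary replicates miss this, since repetition cannot test a choice that it never varies.

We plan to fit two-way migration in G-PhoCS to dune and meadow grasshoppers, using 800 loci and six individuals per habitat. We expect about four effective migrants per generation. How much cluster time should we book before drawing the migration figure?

A chain keeps one seed as the assay keeps one labelling scheme, so its interval can omit what another would show. Above roughly one migrant per generation, G-PhoCS runs can disagree on both amount and direction, probably because the populations are nearly panmictic. Our figure could make either habitat a false source. Seeds have no simple opposite to swap to, so book time for the following.

1. Run at least three independently seeded chains.
2. Convert each separately: Nm(A to B) = M(A to B) × θ(B)/4.
3. Before drawing arrows, analyse matched simulations of one-way and symmetric migration in replicate.
4. If either Nm exceeds about 1, show every run and report high gene flow of unresolved direction, unless both chains and simulations support more.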